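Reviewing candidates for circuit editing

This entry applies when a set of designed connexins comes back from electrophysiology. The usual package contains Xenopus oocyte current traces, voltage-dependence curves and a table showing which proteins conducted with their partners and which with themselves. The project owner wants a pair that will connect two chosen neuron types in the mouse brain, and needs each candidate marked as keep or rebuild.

The table comes from frog cells, while the proteins are destined for a mammal. Self-coupling seen in oocytes can be undetectable in mammalian cells and animals, so mark those candidates "retest". Retain the traces for gating and rectification.

1. **Measure docking in HEK293FT cells.** Transfect green and far-red fusions separately, then co-culture. Cells take up docked junctions and so acquire the other colour. Report 100 × dual-labelled cells / transfected cells, removing doublets because they mimic transfer.

2. **Include every relevant pairing.** Run self, partner, Cx36 and Cx43 in about six replicates, since native connexins are also potential targets. Known incompatible pairs set your background. Typical values are 1–3% for incompatible and 12–25% for compatible pairs.

3. **Inspect localization.** A protein that never reaches the membrane gives a meaningless negative.

4. **Record from cells lacking Cx43 and Cx45.** Native channels would conceal added current. Dual patch about ten pairs per condition at a holding potential of −45 mV, stepping one cell from −160 to +70 mV. Compare junctional current at the largest voltage difference with that of untransfected knockouts, using rank-sum tests adjusted for multiple comparisons.

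5. **Assign keep or rebuild from the mammalian data.** This step matters most, because an oocyte veto can waste a working protein. Keep pairs that conduct together while both self-pairings stay at background, provided the uncertainty rules out leakage relevant to the circuit. Rebuild those with unwanted coupling here. Never assume an oocyte positive will disappear, as the precedent is one variant and the cause is unknown.

6. **Verify in animals.** Express each variant on both sides, and compare physiology and behaviour with untreated and intended-pair groups. Only the intended pair should act. Connected C. elegans neurons are a useful intermediate because worms have no connexins.

7. **Note what remains open.** Indirect readouts may overlook weak coupling, so record from same-variant neighbours when it would confound the project. Docking assays do not exclude coassembly with native Cx36.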